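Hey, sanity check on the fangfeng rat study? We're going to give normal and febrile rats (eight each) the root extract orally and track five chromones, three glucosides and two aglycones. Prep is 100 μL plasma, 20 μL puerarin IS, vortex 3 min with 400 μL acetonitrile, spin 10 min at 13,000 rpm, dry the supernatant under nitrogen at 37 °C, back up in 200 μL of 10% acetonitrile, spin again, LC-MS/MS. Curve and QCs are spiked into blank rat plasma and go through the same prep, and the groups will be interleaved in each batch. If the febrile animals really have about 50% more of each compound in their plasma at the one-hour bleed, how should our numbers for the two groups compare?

The one place I'd wonder about losing compound is the protein pellet, but that would only skew the comparison if febrile plasma trapped a different fraction. Four volumes of acetonitrile and a three-minute vortex denature the binding proteins and should release small, fairly polar chromones well, and fever's modest protein changes won't alter that much. Whatever you routinely lose, the plasma calibrators lose too, so the curve corrects for it. Puerarin covers volume variation, and interleaving takes care of drift. Your febrile group should read about 1.5 times the normal group for all five compounds at one hour, give or take assay noise and the scatter among eight rats.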